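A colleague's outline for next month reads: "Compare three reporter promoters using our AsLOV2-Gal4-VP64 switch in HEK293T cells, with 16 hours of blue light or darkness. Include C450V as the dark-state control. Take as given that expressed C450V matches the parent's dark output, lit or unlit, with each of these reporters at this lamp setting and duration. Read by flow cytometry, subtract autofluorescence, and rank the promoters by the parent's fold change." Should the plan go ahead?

Yes, the control is appropriate. Long blue exposures deserve a second look because C450V is not always locked. In Gal4-VP64 insertion switches in HEK293T-derived cells, it can shift expression some twentyfold overnight, and that shift can be mistaken for a nonspecific effect of light. Experience differs among labs, which is why anyone with an uncharacterized construct should check C450V and Q513L together under their own illumination.

What that check asks is whether the mutant stays at the parent's dark level with the light both on and off. The outline's starting condition is exactly that, and it covers the same construct, reporters, lamp setting and duration. The match in absolute output, together with expression of the protein, also answers the worry that a flat signal merely reflects a missing activator.

Whatever makes C450V respond elsewhere, a mutant that meets this standard needs no replacing, and cloning Q513L would not alter the promoter ranking. Keep C450V, hold the exposure at the stated settings, and run the comparison as written.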